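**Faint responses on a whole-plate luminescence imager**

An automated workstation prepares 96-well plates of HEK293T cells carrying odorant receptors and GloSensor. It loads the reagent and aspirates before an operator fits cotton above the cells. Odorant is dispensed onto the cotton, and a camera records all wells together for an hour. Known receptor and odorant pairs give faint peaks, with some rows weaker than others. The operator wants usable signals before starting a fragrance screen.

**Check first:** Measure how much liquid the aspirator leaves in each row. Program it to leave 50 µL everywhere, a depth of about 1.6 mm. A residue near 20 µL can cut the response to roughly a third, and uneven tips can create apparent receptor differences.

Aspirating further to improve vapor access is likely to make matters worse. That reasoning treats cell and reporter performance as fixed, whereas a thin film may cause drying, osmotic stress or substrate shortage. Their separate contributions are unknown, and a longer camera exposure repairs none of them.

**Correct the run:**

1. Incubate the cells in CO2-independent medium containing 4% GloSensor reagent for two hours at 37 °C.
2. Confirm that 50 µL remains after the last automated step.
3. Fit 7 mm cotton balls clear of the surface, and rest the plate in the imager for 20 minutes.
4. Deliver 150 µL of aqueous odorant to each ball, beginning at 100 µM. Acquire a frame every five seconds for one hour.
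5. Substitute nonvolatile forskolin on control balls. If these wells respond, look for drips or contact.

**Verify on this instrument:**

1. Program a range of volumes in 10 µL increments. Go beyond 50 µL where clearance permits, because that starting value has limited support and may be below the optimum.
2. For each volume and frame, calculate D = stimulated signal − unstimulated signal, using equally filled wells.
3. Calculate 100 × D / (peak D at 50 µL), and compare maxima from at least three independent experiments. Review baselines as well, since ratios can make dim wells look responsive.
4. Add forskolin straight into parallel wells, keeping its final concentration equal. A matching decline at low volume implicates the cells or reporter.

Repeat this verification if you adopt a humidified enclosure, very short exposures or a different reporter.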